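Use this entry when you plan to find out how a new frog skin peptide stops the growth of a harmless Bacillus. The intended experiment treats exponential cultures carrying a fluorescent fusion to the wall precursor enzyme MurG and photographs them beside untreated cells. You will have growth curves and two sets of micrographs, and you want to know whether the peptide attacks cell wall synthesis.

A peptide may depolarize the membrane, which matters because in *B. subtilis* the ionophore valinomycin produces large MurG foci, just as the lipid II binders vancomycin and nisin do. Our bet is that MurG follows clustering fluid membrane domains. Expect the same ambiguity in your strain.

1. Choose a dose that cuts growth by 50–70% without lysis, so that you image intact cells.
2. Run those three drugs alongside to check your strain's responses. Valinomycin needs 300 mM KCl and a matching untreated control.
3. After 10 and 30 minutes, overlay two GFP-MreB images taken 30 seconds apart. This is the deciding test, since movement stops with the lipid II binders and continues with valinomycin.
4. Score only unclustered, membrane-bound MreB, because ionophores can clump or detach it.
5. Test depolarization with both GFP-MinD and DiSC3(5) (1 µM, 1% DMSO), since MinD also responds to some non-depolarizing drugs.

Report wall inhibition if MreB stops. If it keeps moving, withhold that claim however striking the MurG foci look.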